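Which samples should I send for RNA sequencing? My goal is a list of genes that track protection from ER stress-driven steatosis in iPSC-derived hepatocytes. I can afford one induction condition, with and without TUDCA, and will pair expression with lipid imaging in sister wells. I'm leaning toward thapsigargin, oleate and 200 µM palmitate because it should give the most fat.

At that load you may have no lipid protection to track. TUDCA's reduction of lipid, evident at 0–50 µM palmitate in an iPSC-derived line, disappears at 200 µM. Image first, using 0 and 50 µM palmitate plus 25 µM oleate and 1 µM thapsigargin, with 500 µM TUDCA or vehicle added beforehand. Measure thapsigargin's increment against matching fatty-acid-only wells. Reserve the description "ER stress-driven" until an independent chaperone or knockdown also decreases lipid and stress markers. Sequence whichever low-palmitate condition gives the clearest rescue.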